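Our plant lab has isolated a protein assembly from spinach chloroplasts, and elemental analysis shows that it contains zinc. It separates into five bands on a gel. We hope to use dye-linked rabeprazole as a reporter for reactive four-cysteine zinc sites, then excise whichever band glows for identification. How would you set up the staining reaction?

Block free thiols before the reporter goes in, or they can pass its disulfide-linked dye to an unrelated band. Blocking afterwards comes too late. In pH 7.5 buffer lacking reductants and chelators, treat the assembly with fresh 20 mM N-ethylmaleimide for 10 minutes at room temperature. Zinc largely spares its own cysteines, which still accept the reporter. With the blocker still present, add reporter to 1 µM, wait 2.5 minutes, and add non-reducing loading buffer. Protection varies between sites, so also check 0, 1, 10 and 50 mM blocker.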